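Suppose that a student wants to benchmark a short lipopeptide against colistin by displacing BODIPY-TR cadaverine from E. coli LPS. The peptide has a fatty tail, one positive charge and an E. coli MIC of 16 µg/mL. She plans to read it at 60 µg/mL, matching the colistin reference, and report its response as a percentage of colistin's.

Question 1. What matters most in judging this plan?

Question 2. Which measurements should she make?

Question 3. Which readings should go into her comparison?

Answer 1. Her dose is nearly four times the MIC. Some monocationic amphiphiles lose signal above their MIC, so a high dose can understate binding. Colistin's response cannot show whether her peptide does this.

Answer 2. She should titrate from 2 to 64 µg/mL, with and without LPS. Failing that, she should first try 2, 4, 8 and 16 µg/mL.

Answer 3. If fluorescence falls even without LPS, she needs lower doses or another assay. If it falls only with LPS, she should report the whole curve and benchmark the readings below the peak.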